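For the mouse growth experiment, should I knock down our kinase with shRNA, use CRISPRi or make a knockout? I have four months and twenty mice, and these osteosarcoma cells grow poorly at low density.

I'd use CRISPRi in a pooled population. It avoids single-cell cloning, which your cells would tolerate poorly, and usually has fewer off-target effects than shRNA.

1. In weeks 1 to 4, introduce lentiviral dCas9-KRAB with three or four separate guides near the transcription start site, plus a non-targeting control. An all-in-one vector saves a selection round. Keep cells above roughly 40% confluence during selection, using smaller wells or conditioned medium.
2. In weeks 5 and 6, choose two guides giving at least 80% protein loss, compare growth in culture and freeze stocks.
3. Around week 7, inject six mice per guide and six controls, typically with 1 to 5 million cells in 100 µl of half Matrigel for flank tumors. Groups this size will only detect large effects.
4. Measure twice weekly, blinded, for six to eight weeks, then blot the tumors, since cells that escape silencing can take over.

Use the two spare mice now to check that the parental cells engraft quickly enough.

A pooled knockout by Cas9 ribonucleoprotein electroporation is better if residual kinase is enough to signal, or if the gene shares a promoter with a neighbor. Doxycycline-inducible shRNA is better if losing the kinase prevents expansion, or you want to test established tumors. Use two hairpins and confirm specificity by rescue in culture.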